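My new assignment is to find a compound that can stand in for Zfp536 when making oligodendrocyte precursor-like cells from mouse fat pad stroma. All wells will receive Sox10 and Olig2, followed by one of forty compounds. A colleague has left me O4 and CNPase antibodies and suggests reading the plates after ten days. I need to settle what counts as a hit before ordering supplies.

Those antibodies could make useless compounds look successful. Rat adipose stroma already expresses CNPase, O1, MBP and MOG, and Sox10 by itself adds O4 and growth. I need myelin-associated glycoprotein (MAG), which starts absent and appears early in converts, though they take three to four weeks to emerge.

I will read at weeks four and six, looking for a higher percentage of compact, branched MAG-positive cells than solvent gives. Because this is unproven in mouse, I must first check timing and markers with empty-vector and Sox10-only controls.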